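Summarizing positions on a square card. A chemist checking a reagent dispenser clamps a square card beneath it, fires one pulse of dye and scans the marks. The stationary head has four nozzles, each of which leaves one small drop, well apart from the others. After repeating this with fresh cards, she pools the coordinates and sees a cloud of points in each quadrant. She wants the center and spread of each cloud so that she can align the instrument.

The standard treatment fits four centers, and its weakness is that it cannot tell you whether four is right. That matters when the points are remembered locations, whose attracting regions are unknown in number and should be mapped by passing reproductions from person to person. On these cards, four nozzles make four separate clouds, so the hardware settles the count. Fit the four clusters as usual. Report each cluster's mean and covariance, and subtract the intended landing position from the mean to obtain that nozzle's alignment error.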